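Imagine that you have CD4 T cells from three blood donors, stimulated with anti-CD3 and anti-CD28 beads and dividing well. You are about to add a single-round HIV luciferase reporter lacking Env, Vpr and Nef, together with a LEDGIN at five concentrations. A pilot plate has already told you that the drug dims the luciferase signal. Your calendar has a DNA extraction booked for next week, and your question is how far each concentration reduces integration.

Move that extraction forward to about day 3. I know why you wanted to wait, since unintegrated DNA fades with time. But think about what the cells do meanwhile. Those expressing viral genes appear to be outgrown, even with this stripped-down reporter. Your untreated culture therefore loses proviruses per cell. A LEDGIN can leave proviruses that are fewer but quieter, and those persist. Your control sinks toward your treated samples, and within a week the curve can go flat or run backward. The cell counts may look perfectly normal throughout.

So how do we avoid unintegrated DNA on day 3? We use nested Alu-LTR qPCR, which depends on viral DNA being joined to host DNA, and we normalize to a single-copy gene. You need both the assay and the timing, because the same PCR a week later would faithfully count a population that has already shifted.

Call your copies per cell I(d,t), for dose and day. Fit your curve to I(d,3)/I(0,3). Read luciferase per unit protein in the same harvest, divide by the vehicle value, and divide again by that integration ratio. Now you also have relative expression per provirus.

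Keep the cultures growing and repeat the PCR around day 7. Retention, R(d), is I(d,7)/I(d,3), and R(d)/R(0) tells you how much the delay inflated residual integration. If that rises with dose, your late counts describe persisting proviruses. If retention is similar everywhere, the late harvest is fine, as it may be in a T cell line.

Run raltegravir alongside at matched multiples of each drug's IC50. It shows what reduced integration alone does, though high doses can leave quiet proviruses too. If late DNA falls with raltegravir but not with your LEDGIN, suspect selection.

Finally, the outgrowth is an inference from few donors, and day 3 is not proven free of it. Add neighboring days when you need precision.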